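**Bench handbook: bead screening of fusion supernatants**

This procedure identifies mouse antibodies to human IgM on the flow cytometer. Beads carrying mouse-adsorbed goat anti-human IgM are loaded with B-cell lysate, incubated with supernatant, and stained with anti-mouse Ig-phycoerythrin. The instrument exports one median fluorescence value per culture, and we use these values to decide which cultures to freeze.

1. Stain a duplicate set with fluorescent protein G, which does not detect IgM. Adsorbed capture serum can still pull mouse IgM onto beads, making irrelevant IgM secretors bright with anti-mouse Ig.
2. Prepare that set with F(ab')2 capture antibody, because whole goat IgG binds protein G.
3. Check every lot, since cross-reactivity varies. With protein G, irrelevant mouse IgM must stay dim and known anti-human IgM mouse IgG must stain.
4. Freeze cultures that are bright with both stains and require lysate. Isotype those bright only with anti-mouse Ig, because protein G can overlook weak IgG.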